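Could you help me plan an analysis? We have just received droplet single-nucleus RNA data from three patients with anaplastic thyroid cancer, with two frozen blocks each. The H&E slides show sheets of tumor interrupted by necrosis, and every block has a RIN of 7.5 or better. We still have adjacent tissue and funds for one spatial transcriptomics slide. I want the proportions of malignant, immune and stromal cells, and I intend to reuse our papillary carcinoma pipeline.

When cell death is part of the disease, nuclei with usable RNA can arrive with abundant mitochondrial transcripts. If your pipeline uses the customary 5% cap, it could discard the bulk of a block and understate its malignant share.

1. Remove ambient signal and doublets, then tune count floors from about 500 UMIs and 300 genes.
2. Make the decisive change by allowing mitochondrial UMIs up to roughly 50% of each profile. List how many nuclei each block would lose at 5%, 10% and 20%.
3. Cluster after SCTransform with mitochondrial percentage regressed out, initially without integration.
4. Split any high-mitochondrial cluster further, and assess lineage, proliferation and inferred copy number.
5. Spend your spatial slide on the most affected block, and stain for cleaved caspase-3. A sharply edged mitochondrial zone with positive staining points to death within the patient. This check matters because experience with the 50% cap is slim.
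6. Count the supported populations, leaving out unidentifiable low-complexity clusters, and show how the proportions shift when high-mitochondrial nuclei are omitted.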